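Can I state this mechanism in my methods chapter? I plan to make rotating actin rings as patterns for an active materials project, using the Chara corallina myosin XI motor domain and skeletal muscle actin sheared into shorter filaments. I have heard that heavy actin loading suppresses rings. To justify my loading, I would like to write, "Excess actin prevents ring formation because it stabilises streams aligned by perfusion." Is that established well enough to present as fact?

No. That is the likely explanation, but crowding by itself could be responsible. "Prevents" is also too strong, because some rings still form.

You can be firm about the effect. With this motor and ordinary skeletal muscle actin preparations, stable rings take around 10 minutes at 15 filaments/µm². Tripling the density gives fewer rings after about 20 minutes, and a fivefold density gives mostly streams, with scattered rings after about half an hour. Loading generously to get more patterns therefore backfires, and moderation helps whichever explanation is correct.

Since you are changing filament length, justify your own loading with a calibration.

1. Follow dilute filaments while raising the myosin concentration until their curvature reaches a plateau. Around 0.54 µM is a guide for a chamber 0.24 mm deep, though preparations vary. More myosin makes smaller rings.
2. Coat three chambers from the same myosin preparation, and perfuse them identically with 1, 2.4 and 7 µM of your sheared actin, with a small, known fraction of the filaments labelled. Avoid methylcellulose, since 0.5% or more destabilises rings.
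3. Let the actin attach without ATP, rinse with ATP-free buffer, and start the clock as you add ATP.
4. Divide the number of labelled filaments by the field area and then by the labelled fraction to obtain the density.
5. Film the first 15–20 minutes under low illumination, and tally rings over several fields at 10, 25 and 45 minutes. Some early rings dissolve, whereas mature ones hold their position and turn the way single filaments curve.
6. Shift your loading towards the one with the highest tally. If none gives rings, examine single-filament curvature again.

Report the density you choose, and write, "High actin density delays rings and reduces their number, probably by stabilising perfusion-aligned streams, although crowding alone may account for this."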